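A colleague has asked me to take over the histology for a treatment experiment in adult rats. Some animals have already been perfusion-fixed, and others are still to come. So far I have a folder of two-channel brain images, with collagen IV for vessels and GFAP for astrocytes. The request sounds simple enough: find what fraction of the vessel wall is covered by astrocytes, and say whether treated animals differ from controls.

I should settle the denominator first. In rat brain fixed this way, the stretches with the heaviest GFAP are often nearly blank for collagen IV, even in controls and after pepsin. Outlining by collagen would throw away my highest values, and I can't assume both groups would lose the same amount.

So the remaining animals need a separate vessel label. Tomato lectin can be patchy in mice, and fluorescent gelatin can shrink their GFAP-positive area, which makes a cold-perfused fluorescent dextran–acrylamide cast my first candidate. None of this is firmly established. I'll follow the cast through GFAP-dense stretches in each group and check the astrocyte staining against ordinary fixation.

If it passes, that channel alone defines the wall, since filling holes with GFAP would be circular. I'll fix one contact distance from clearly apposed processes and compute, per rat, 100 × wall area within that distance of GFAP / total wall area. Rerunning on collagen-positive stretches will estimate the bias. Any numbers from the existing folder must be labeled as covering collagen-positive segments only.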